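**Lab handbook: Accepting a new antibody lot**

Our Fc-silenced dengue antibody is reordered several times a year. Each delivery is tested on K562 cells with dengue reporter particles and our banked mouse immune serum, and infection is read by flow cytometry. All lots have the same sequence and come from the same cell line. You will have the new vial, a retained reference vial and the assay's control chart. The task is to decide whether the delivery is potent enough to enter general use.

Both vials contain the same antibody, so they bind the same epitope and face the same competition from the serum. Serum species matters when choosing among different candidates for patients, because mouse antibodies can defeat a candidate that would protect against human serum. Here, any handicap applies equally to lot and reference. Use the banked mouse serum as usual.

1. **Measure both protein concentrations.** A labeling error would otherwise look like a change in potency.
2. **Thaw the usual serum and particle stocks.** Use the established peak enhancing dilution, so that the run can be compared with the control chart.
3. **Prepare twofold dilutions of both lots from 2,000 ng/mL.** Run replicates on one plate, which keeps plate differences out of the comparison.
4. **Include serum-only, nonbinding antibody and uninfected controls.** These define full signal, reveal nonspecific inhibition and set the gate, respectively.
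5. **Incubate particles with serum for 30–45 minutes, then with antibody for a similar time.** Keep timing equal between lots, since it affects binding.
6. **Add cells and read them at 48 hours.** Divide each well's percentage infected by the serum-only percentage. This adjusts for daily variation in infection.
7. **Fit both curves and check that they are parallel.** A single potency figure is meaningful only if their shapes agree. Relative potency is the reference IC50 divided by the new lot's IC50.
8. **Accept the lot if potency and controls fall within the chart's limits.** Repeat a failure with fresh dilutions to exclude pipetting error, and reject the lot if the failure is confirmed. Retesting with human serum is unnecessary, because the reference worked against the identical competitor.
9. **Record the result with all stock numbers.** This lets later users trace drift. State that the lot matches the reference, which makes no claim about efficacy in patients.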